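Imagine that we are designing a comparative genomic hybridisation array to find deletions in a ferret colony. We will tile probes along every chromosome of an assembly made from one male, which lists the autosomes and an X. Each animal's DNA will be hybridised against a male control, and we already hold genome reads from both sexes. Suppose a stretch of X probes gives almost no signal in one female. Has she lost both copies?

She may never have had any. An assembly without a listed Y can carry male-only sequence under another name. The tree shrew assembly TS_3.0 has about 1.6 Mb of it on the X, likely misassembled Y. Whether our ferret reference has anything similar is something we must check.

So take those genome reads and count depth in windows beneath the probes, empty positions included. Scale each animal by its autosomal depth and divide females by males. About two fits X-specific sequence, about one fits autosomal or pseudoautosomal sequence, and below about 0.3 means candidate Y, which you confirm by male-specific PCR. Work locally, because the X can average two and still hide such a block.

Is that sure to work? Assigning linkage by depth works in mammals and insects. The cutoff, though, comes from scaffolds and is only a first setting for windows. In humans and fruit flies it misses roughly a quarter to a third of Y fragments, so a higher ratio cannot clear a probe. We will therefore test that suspicious stretch by PCR too, and keep misplaced blocks out of our deletion calls.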